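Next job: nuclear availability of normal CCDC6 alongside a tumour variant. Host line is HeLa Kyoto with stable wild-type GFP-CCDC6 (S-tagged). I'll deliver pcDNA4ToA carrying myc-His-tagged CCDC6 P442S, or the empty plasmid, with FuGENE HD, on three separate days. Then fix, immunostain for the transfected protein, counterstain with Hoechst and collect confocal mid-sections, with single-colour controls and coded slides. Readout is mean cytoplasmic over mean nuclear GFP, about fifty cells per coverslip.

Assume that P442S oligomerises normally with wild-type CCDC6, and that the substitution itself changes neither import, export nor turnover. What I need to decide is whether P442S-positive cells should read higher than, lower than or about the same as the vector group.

I start with what the GFP reports, which is where the wild-type protein sits. P442S will join it in mixed oligomers, but if the variant enters, leaves and turns over normally, those oligomers should distribute like wild-type ones. Binding alone gives me no reason for a shift, because the partner would have to be mislocalised to drag anything with it.

Could the myc-His tag supply that mislocalisation by hindering nuclear entry? It would have to mask an import signal or create a cytoplasmic anchor, and do so strongly enough to override the wild-type subunits in the same complex. The tag is a small, flexible addition of a few kilodaltons, with no recognised export or retention activity, and the reporter already carries a far bulkier GFP. I think an appreciable effect is unlikely, and the immunostain would reveal it as transfected protein conspicuously excluded from nuclei.

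I also wonder about dose, since the empty vector adds no CCDC6 and transient expression can add a lot. To move the ratio, the excess would have to saturate transport or nuclear binding sites, or form aggregates. Import machinery has a large capacity, and nothing here points to a limiting nuclear anchor, so I would expect trouble at most in the very brightest cells. Plotting the ratio against myc intensity would show that. Tagged wild-type CCDC6 would be the matched comparison if a shift did appear.

So I expect P442S-positive cells to read about the same as the vector group, with overlapping cytoplasmic-to-nuclear GFP ratios and no consistent direction across the three days. Under these assumptions, the variant leaves the nuclear availability of normal CCDC6 unchanged.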